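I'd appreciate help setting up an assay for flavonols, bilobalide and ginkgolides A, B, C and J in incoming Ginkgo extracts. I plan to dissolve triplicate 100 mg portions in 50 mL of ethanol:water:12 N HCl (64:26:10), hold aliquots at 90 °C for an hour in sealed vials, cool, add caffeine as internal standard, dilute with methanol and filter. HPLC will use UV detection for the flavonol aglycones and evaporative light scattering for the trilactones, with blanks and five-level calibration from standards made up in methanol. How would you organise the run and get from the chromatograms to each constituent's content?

You can measure both classes from the one hydrolysate, using a C18 column and a water–methanol gradient with formic acid, with UV ahead of the light scattering detector. Run solvent and reagent blanks, five or six injections of a middle standard to check repeatability and resolution, and then the five calibration levels. Follow with the triplicates in random order, placing a check standard about every ten injections and at the end.

Read quercetin, kaempferol and isorhamnetin near 370 nm and caffeine near 273 nm. Keep caffeine at the same final concentration in samples and standards, and fit the analyte-to-caffeine area ratio against concentration. For each trilactone, fit log area against log concentration, because light scattering response is nonlinear.

Content in mg/g is the measured concentration in mg/mL, multiplied by 50 mL and the aliquot's total dilution factor, divided by the sample mass in grams. For example, 0.025 mg/mL after a twofold dilution gives 25 mg/g. Correct for standard purity and report the mean and standard deviation. To express flavonols conventionally as glycosides, multiply the summed aglycones by about 2.51. Sum the five trilactones directly. A typical standardised extract contains about 24% glycosides and 6% trilactones, giving only about 0.12 mg/mL total trilactones before dilution, so keep that dilution small and choose an injection volume that brings ginkgolide J into range.

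Since your standards skip the heating, any trilactone destroyed by hot acid would appear as low content. However, these cage-like molecules are unusually resistant to acid, which favours their closed lactone rings. Their vulnerability is to alkaline conditions, where the rings open and bilobalide degrades irreversibly. An hour at 90 °C in roughly 1.2 M HCl should release the flavonol aglycones while leaving the trilactones essentially intact, so calibration with standards in methanol is appropriate.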